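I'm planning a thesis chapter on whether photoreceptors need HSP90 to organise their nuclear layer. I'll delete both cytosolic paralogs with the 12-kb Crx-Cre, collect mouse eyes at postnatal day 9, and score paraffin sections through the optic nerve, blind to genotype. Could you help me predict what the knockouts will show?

Paralog compensation would be the usual fear, but you're removing both.

I'd look instead at letting one promoter stand for one cell type. When a tag is less exclusive than its reputation, bystanders' effects get mistaken for the target's. A zebrafish macrophage reporter, for example, also lights some neutrophils at wounds, so changes in one immune cell pass for changes in another.

Your bystanders are the pigment epithelium and parts of the brain, which will also lose HSP90. Expect whorls, probably from the epithelial deletion, and stunting in pups kept to three weeks. Your chapter would wrongly answer yes.

Use the 219-kb BAC-Crx-Cre instead. With that driver, expect normal layering and growth, but no outer segments. First verify with a tdTomato cross that it labels photoreceptors and spares the epithelium. Then stain your day 9 sections for HSP90, so that an orderly layer can't be dismissed as failed deletion.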